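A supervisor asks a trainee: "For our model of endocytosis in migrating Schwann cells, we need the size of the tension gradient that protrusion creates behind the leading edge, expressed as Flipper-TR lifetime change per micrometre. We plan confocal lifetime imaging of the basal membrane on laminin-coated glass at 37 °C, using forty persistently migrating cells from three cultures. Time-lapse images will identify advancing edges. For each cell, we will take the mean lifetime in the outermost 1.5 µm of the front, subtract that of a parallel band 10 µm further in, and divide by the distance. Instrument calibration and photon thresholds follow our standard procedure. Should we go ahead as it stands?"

Flipper-TR lifetime reports how tightly the surrounding lipids confine the probe. Tension changes that packing, but so does lipid composition, and each pixel averages all the labelled membrane in the focal volume. The proposed subtraction therefore measures the effect of protrusion only if the two bands would otherwise have the same lifetime.

Some concerns are already covered. Calibration and photon thresholds address fitting bias at the dim edge, temperature is fixed, and subtracting within each cell removes offsets between cells and cultures. Time-lapse imaging establishes that the edges are advancing, and forty cells from three cultures is reasonable for a first estimate.

The bands, however, differ in more than protrusion. A lamellipodium is roughly 100 to 200 nm thick, well below confocal axial resolution, so the outer band includes both dorsal and basal membranes. Ten micrometres inward, the cell is usually thicker, and the signal may contain less dorsal membrane and more labelled vesicles. Adhesions to laminin also differ between these positions and can alter lipid order. A stationary edge could therefore give a reproducible lifetime difference. Since every sampled edge is advancing, that baseline would enter the model as tension created by protrusion, however many cells were measured.

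The useful comparison is an edge with similar geometry and adhesion that is not advancing. The time-lapse images can identify paused fronts or stationary, spread lamellae, preferably in the same cells. Retracting edges are unsuitable because they carry their own mechanical load, and actin inhibitors could change thickness and adhesion as well as protrusion.

As it stands, the plan risks substantially misestimating the gradient, possibly even its sign. It should go ahead with the identical two-band measurement added at stationary edges, and the model should use the advancing-minus-stationary slope, described as the lifetime gradient associated with protrusion.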